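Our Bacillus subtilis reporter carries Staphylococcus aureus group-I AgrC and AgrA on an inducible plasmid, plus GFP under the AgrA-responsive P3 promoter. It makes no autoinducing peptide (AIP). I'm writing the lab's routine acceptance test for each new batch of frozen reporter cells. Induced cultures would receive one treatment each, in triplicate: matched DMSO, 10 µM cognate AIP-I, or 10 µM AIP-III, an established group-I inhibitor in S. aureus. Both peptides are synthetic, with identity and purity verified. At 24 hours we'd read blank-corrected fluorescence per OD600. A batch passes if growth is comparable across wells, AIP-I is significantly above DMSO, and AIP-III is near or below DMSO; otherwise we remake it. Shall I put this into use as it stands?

Your AIP-I and DMSO comparison tests what a frozen batch needs to do, which is grow, express AgrC and AgrA, and turn peptide into fluorescence. Matched solvent, verified peptides and the growth criterion cover the obvious artefacts.

The AIP-III requirement rests on a further assumption. In S. aureus, inhibition means reducing the activation caused by the cells' own AIP-I. Your reporter makes none, and each well gets only one treatment, so AIP-III has nothing to compete with. That arm instead asks whether AIP-III has any activating effect of its own.

Must the answer be no in a healthy batch? A weak partial agonist also acts as an inhibitor when it displaces a full agonist. Your receptor and regulator are expressed from an induced plasmid in a different membrane, where even slight activation could be amplified. At 10 µM, the peptide will probably saturate the receptor, and GFP has 24 hours to accumulate. AIP-III could therefore read well above DMSO in cells working exactly as constructed. I can't say that it will, but its behaviour in S. aureus doesn't exclude it. If it does, you would reject good batches, and remaking them would reproduce the failure.

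A low reading would add little assurance about inhibition either, since cells that ignored AIP-III entirely would also pass. Demonstrating antagonism would take both peptides in the same well, which is a matter of characterising the reporter rather than checking that a batch survived preparation and freezing.

I would therefore remove the AIP-III arm from the acceptance test before adopting it, and pass batches on comparable growth and a significant AIP-I response above DMSO.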